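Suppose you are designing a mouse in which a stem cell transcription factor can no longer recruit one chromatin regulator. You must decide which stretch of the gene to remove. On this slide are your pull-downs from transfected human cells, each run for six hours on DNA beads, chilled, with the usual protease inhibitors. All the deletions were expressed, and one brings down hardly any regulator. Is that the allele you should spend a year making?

You cannot tell yet. That faint lane could mean that you removed the contact surface, or that the bait did not last six hours. Cutting away part of a protein can uncover a region that invites degradation, and your usual inhibitors do little against the proteasome. An expression check made beforehand will look perfectly healthy. You could end up building a mouse around a contact that was never there.

So put fresh MG-132 into every lysate along with those inhibitors. Use twenty micrograms per milliliter, about forty-two micromolar, and maintain it whenever you dilute. The precedent is narrow, just one shortened form of Oct4, so run a solvent control too. Blot the shared tag in the whole slurry at the outset and at six hours. Divide late by early. You want roughly one, for the regulator as well.

Two more things affect your choice. The DNA matters, since a site that binds a dimer may recruit differently from one that binds a monomer. And each construct may change how much regulator the cells contain, so divide bound regulator by its input and subtract the regulator-only ratio. Now compare at similar bait recovery and pick your allele.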